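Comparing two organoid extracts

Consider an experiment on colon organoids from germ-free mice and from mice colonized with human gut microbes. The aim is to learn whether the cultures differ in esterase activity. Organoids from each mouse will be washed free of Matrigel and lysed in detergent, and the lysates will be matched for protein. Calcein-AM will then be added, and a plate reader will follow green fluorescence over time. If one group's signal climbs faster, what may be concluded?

A faster climb means faster hydrolysis of calcein-AM, and the ordinary rate comparison applies.

This dye is harder to interpret in living organoids. Colon organoids from mice carrying human gut microbes look brighter after loading than germ-free ones. That would usually be read as less activity of the efflux pump P-glycoprotein (P-gp), yet colon tissue from the colonized mice has more P-gp. In an intact organoid, brightness depends on dye entry and esterase cleavage as well as pumping. Conventional organoids also usually have their apical surface facing inward, so P-gp pumps into a closed lumen within the imaged structure. Such images support a statement about brightness and leave the P-gp difference unknown.

Here the samples are detergent lysates. There is no intact membrane for the dye to cross or be pumped across, and no lumen remains. Matching the protein also accounts for differences in the amount of material. What is left is the cleavage reaction that the experiment sets out to measure.

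1. Put equal amounts of protein in each well, keeping the volume, buffer and detergent concentration the same.
2. Include blank wells containing lysis buffer without lysate, to measure spontaneous breakdown of the dye.
3. Add the same concentration of calcein-AM to all wells and begin reading promptly.
4. Record fluorescence at regular intervals, with one temperature and one gain setting throughout.
5. Fit a slope to the early, linear part of each trace.
6. Calculate activity as (sample slope − blank slope) / protein per well.
7. Average replicate wells for each mouse, and compare the groups using those values.

The result describes the combined activity of the esterases that cleave this substrate. No pump inhibitor or transport assay is needed to interpret it. Report the group with the steeper corrected slope as having greater calcein-AM hydrolysis per unit of protein.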